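How can a neuron follow a rhythm closely and yet score as indifferent to it? During alternating current stimulation of the cerebellum, many thalamic cells fire at two opposite points in each cycle. The standard score averages these timings as arrows, which cancel. Any summary of unlike parts can conceal a strong response.

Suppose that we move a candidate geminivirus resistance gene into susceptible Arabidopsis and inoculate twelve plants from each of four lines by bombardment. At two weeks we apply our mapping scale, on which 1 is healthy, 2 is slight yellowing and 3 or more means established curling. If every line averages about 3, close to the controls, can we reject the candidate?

This grade also condenses two things, with yellowing and curling in place of the two firing times. They do not cancel, but the persistent symptom sets the grade, so protection would be understated and the right gene might be discarded.

Rejection would be premature. In this system one gene can cut viral DNA tenfold or more and nearly abolish yellowing while leaving curling almost intact. Score each symptom from 1 to 5, blind, against mock-inoculated plants. Compare each with susceptible controls, and measure viral DNA by qPCR. Conclude resistance if independent lines reproducibly have less virus and at least one milder symptom, even if they look worse than the donor.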